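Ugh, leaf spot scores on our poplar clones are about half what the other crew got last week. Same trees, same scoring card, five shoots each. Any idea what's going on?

Most likely you're picking different shoots or leaves. Leaf spot is usually worst on older leaves low in the crown, so long, vigorous shoots with clean new growth could easily halve the score. Otherwise, the crews may read the card differently, or the worst leaves may have dropped since last week.

Get both crews to score the same 20 or so leaves independently, then their own choice of shoots on five trees. Disagreement on identical leaves means you need to calibrate together, while disagreement only on your own picks means sampling. If both match, look for fresh leaf scars and spotted litter.

From now on, tag the shoots, fix the leaf positions and count missing leaves. If the clones rank similarly, both datasets are still usable with survey as a factor.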